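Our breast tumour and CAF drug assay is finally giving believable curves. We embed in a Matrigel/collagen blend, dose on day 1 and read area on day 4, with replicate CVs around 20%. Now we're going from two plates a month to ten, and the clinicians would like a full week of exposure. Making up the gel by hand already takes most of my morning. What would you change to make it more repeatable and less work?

I'd keep the blend if it lasts the week, and stop making it plate by plate. Run two or three batches a month, each from one master mix with about 20% extra. Reserve a single lot each of Matrigel and collagen, aliquot the Matrigel by batch, and fix the recipe in mg/mL. Prepare the buffer and work out the NaOH volume once per collagen lot, then neutralise fresh to pH 7.2 to 7.4 on the day.

Dispense from a cold block with an electronic repeater, ideally positive displacement, remixing between plates and moving each straight to 37°C for 30 minutes. Strain the tumour fragments to a consistent size, such as 40 to 100 µm, and use banked CAFs at a fixed ratio and similar passage. Frozen, single-use drug dilution plates will save more time. Fill the outer wells with PBS.

Pilot the week of exposure before scaling up. Controls may overgrow, and CAFs pulling on collagen can collapse the gel from around day 5, shrinking area like a drug response. Try your current density and half of it, each with the usual and half the CAF proportion. Include 4 mg/mL Matrigel without collagen, which should contract less and needs no neutralising. If you need invasion there, try complete Endothelial Cell Growth Medium 2 mixed 1:1 with CAF-conditioned medium. That's a head and neck recipe, so check that your breast cells invade and the CAFs persist. Dose on day 1, replace half the medium with fresh medium containing drug at the final concentration on days 4 and 6, and read on days 4 and 8. Choose the condition whose controls stay attached and keep growing in full-size gels.

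Image at dosing too, and normalise each well to its own starting area, which is probably your cheapest way to lower that 20% CV. Area can include dead structures and CAFs, so add a viability dye and check against an epithelial stain in the pilot. Put vehicle and full-kill controls on every plate and a reference drug curve in every batch.

If contraction persists, try a defined PEG gel with adhesion and degradable sites. Compare any new gel or medium with your current setup over three runs, since drug responses may shift. A chilled dispenser or bioprinter becomes worthwhile if plating is still the bottleneck, but ten plates a month is manageable with a repeater.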